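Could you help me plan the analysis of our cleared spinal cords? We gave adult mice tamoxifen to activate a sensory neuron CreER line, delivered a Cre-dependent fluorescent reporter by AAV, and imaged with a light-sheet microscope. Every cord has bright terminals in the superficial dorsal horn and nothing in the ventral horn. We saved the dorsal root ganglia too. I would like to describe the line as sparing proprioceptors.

Calling the line proprioceptor-sparing now could credit the driver with selectivity that belongs to the reporter. A proprioceptor with active Cre stays dark if the vector enters it poorly or its axon carries too little fluorophore. That failure would recur in every cord.

First, give the same vector at the same dose, route and age to mice whose Cre is known to capture proprioceptors, such as Pvalb-Cre. Clear and image them identically, and look for afferents running from the dorsal roots into the ventral horn. If you cannot see them there, your empty ventral horns are uninformative.

Next, repeat your tamoxifen schedule with a broadly expressed genomic axon reporter. Also use a directly Cre-dependent nuclear reporter, with proprioceptor markers, to establish which ganglion cells recombine.

Accept ventral projections revealed by either tracer if they lead back to labeled sensory neurons, checking that they do not arise from local spinal cells. If validated reporters agree that proprioceptors are unlabeled, your description is supported. Meanwhile, report superficial terminals detected with this vector, and say that other populations may be captured.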